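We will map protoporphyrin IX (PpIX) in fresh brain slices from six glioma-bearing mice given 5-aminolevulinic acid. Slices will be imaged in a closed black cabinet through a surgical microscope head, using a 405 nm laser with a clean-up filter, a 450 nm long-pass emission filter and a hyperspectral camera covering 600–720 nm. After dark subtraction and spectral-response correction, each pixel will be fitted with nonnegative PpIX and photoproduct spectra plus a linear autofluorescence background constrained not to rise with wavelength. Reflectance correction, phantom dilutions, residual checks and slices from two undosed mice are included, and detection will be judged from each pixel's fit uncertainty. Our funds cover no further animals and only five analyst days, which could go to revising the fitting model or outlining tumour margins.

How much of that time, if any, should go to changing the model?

The main threat to this fit is light that the model omits and then mistakes for PpIX. Room lighting and displays can add structure in the red, but the closed cabinet excludes them. The clean-up and long-pass filters should suppress laser leakage, and spectral-response correction removes instrumental shape that might otherwise resemble a peak. I see little reason to add terms for any of these.

The linear background is an approximation, but a sensible one over this window. With 405 nm excitation, most brain autofluorescence peaks at shorter wavelengths, leaving a smooth, declining tail between 600 and 720 nm. Modest curvature could bias the weakest estimates, but it is a poor imitation of the narrow PpIX peak near 635 nm. The undosed slices will show whether background or endogenous porphyrins produce false detections, which also tests whether the fit uncertainties are believable. A more flexible background could absorb real signal and would be hard to validate with only two undosed animals.

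Photobleaching products already have their own component. Absorption by blood and differences in scattering are addressed by reflectance correction, while the phantom dilutions test linearity and sensitivity. The one omission I cannot dismiss from the description is that PpIX emission can shift towards 620 nm in some chemical environments, which could cause underestimation in weakly fluorescent tissue. Neither the phantoms nor the undosed slices would necessarily reveal this. However, a substantial contribution should leave a recognisable shoulder in the residuals from dosed tissue, and the stored spectra can always be refitted without more animals.

Revising the model now would therefore spend scarce time on a defect that has not appeared and that the planned checks should expose. Margin outlines have a much surer return, because they allow the maps to be read against tumour extent, provided they are drawn from anatomy independently of the PpIX signal.

I am fairly confident that none of the five days should be allocated to changing the model. Give them to outlining the margins, and include the dim marginal pixels when carrying out the residual checks already planned.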